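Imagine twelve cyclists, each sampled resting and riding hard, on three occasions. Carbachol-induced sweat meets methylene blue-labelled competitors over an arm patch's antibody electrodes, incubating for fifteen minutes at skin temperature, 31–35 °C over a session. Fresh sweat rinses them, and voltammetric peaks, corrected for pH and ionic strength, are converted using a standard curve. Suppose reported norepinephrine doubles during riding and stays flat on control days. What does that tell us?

We would read this as hard riding raising sweat norepinephrine. We might wonder about skin temperature, since it affects binding and electron transfer, and resting days would not reproduce its changes during exercise. To mimic a doubling, however, it would have to cut the peak by roughly a third near the middle of a typical competitive curve. At a rough 2–3% per degree, even the full four degrees would shift our signal by only about a tenth. Warming also tends to speed label capture and electron transfer, which would make us underestimate the hormone. Temperature could modestly alter the size of the rise, but we can conclude that sweat norepinephrine increases about twofold during riding.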